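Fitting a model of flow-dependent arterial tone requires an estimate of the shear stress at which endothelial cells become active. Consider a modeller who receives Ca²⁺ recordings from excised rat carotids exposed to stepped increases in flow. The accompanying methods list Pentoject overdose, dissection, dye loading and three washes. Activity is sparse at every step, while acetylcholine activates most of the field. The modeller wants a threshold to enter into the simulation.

The word that matters here is Pentoject. This pentobarbital formulation can silence flow-evoked signalling despite washing, while leaving responses to applied acetylcholine intact. A threshold fitted to these recordings could therefore make the simulated artery falsely insensitive. Check flow delivery, then fit new recordings from rats killed with CO₂, in which nearly all cells should activate at 2–2.5 dyn/cm². Accept barbiturate data only when that exact product preserves flow responses alongside CO₂ controls. Brands differ, with Euthatal apparently sparing the response, and the evidence is too narrow to predict others.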